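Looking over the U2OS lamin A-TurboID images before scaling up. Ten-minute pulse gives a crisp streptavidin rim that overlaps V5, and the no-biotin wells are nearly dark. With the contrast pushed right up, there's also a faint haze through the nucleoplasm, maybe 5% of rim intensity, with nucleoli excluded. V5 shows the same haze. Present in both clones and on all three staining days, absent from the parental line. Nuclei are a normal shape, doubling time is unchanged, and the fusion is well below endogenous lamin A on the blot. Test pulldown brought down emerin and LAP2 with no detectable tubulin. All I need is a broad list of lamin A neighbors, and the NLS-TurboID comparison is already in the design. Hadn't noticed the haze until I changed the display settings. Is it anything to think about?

No, that haze is what you'd expect, and I'd go ahead and scale up. Lamin A normally has a small nucleoplasmic pool alongside the assembled lamina. A faint signal that spares nucleoli, appears in both V5 and streptavidin, and is absent from parental cells fits that pool well.

The things that would raise concern are already covered by your checks. Expression is low, nuclear shape and growth are normal, labeling depends on added biotin, and the pulldown recovers known neighbors without tubulin. Seeing the same pattern in both clones on every staining day is reassuring too.

Keep the ten-minute pulse and your current biotin concentration, and process at least three biological replicates alongside NLS-TurboID. That comparison will account for general nucleoplasmic labeling. It may also reduce the apparent enrichment of real nucleoplasmic partners such as LAP2 alpha, which is a reasonable tradeoff for a broad neighbor list.

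There's no need for an extra control or a new clone. Just use the same display range for the fusion and parental images when you make the figure.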